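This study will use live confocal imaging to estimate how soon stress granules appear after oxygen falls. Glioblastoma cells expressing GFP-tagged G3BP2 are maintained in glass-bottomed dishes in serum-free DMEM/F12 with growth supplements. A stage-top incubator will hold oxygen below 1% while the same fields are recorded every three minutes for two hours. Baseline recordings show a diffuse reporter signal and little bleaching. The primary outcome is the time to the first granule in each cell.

The primary analysis will use dishes rinsed into serum-free, high-glucose DMEM with glutamine and no sodium pyruvate one hour before gassing. Imaging in maintenance medium could misclassify capable cells as nonresponders, because DMEM/F12 supplies about 0.5 mM pyruvate, which can block hypoxic granule assembly whatever instrument records it.

Since this effect has been little tested, a pilot will cross both oxygen levels with maintenance medium, pyruvate-free DMEM, and the same DMEM with 1 mM pyruvate restored. Suppression on restoration will implicate pyruvate rather than supplement withdrawal.

We will halve the medium volume just before gassing, maintain 5% CO2, and time onset from when chamber oxygen drops below 1%. At least 100 cells per condition will be tracked in each of three replicates, with granule-free cells censored at their last frame. Identically handled and illuminated normoxic dishes must remain negative. Dishes will be fixed immediately afterward to confirm that the foci contain TIAR. We will report onset curves, the final percentage of positive cells, and granules per positive cell.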